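If your single-cell RNA assay has three probes for a gene, you would assume that each supplies about a third of the signal. Yet one can supply nearly all of it, possibly because the probes differ in binding or access. Genes with fewer working probes then read low.

Now take a bacterium with very GC-rich DNA. An assembly founded on short reads can lack whole gene clusters, perhaps because those regions enter the library poorly or their repeats collapse. Deep coverage is no protection, whereas assembling long reads independently can bring them back. In both cases recovery depends on the target, so collecting more data preserves the distortion.

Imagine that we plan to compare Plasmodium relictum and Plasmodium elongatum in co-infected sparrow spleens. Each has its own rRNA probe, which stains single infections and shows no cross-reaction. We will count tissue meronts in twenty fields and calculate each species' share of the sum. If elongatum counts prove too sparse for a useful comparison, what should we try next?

You may want to count a hundred fields, but that is our version of sequencing deeper. If the elongatum probe resembles one of those feeble single-cell probes, we will just overestimate relictum more precisely. Probes for other Plasmodium species can miss meronts in mixed infections even after passing their controls, and ours might too. Folded rRNA is a suggested reason, though untested.

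Instead, cut consecutive sections from every spleen and put a genus-wide probe between the two species probes. Count the same regions on each. If the species sum matches the genus count within section-to-section variation, accept that elongatum is scarce. If it falls short, report the gap as unassigned, and consider probes against another region of the rRNA.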